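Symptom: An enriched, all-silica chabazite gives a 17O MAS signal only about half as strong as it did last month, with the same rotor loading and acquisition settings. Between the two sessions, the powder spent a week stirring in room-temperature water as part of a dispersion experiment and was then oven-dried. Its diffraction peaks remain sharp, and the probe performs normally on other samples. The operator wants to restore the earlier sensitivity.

Such spectra arise when ordinary water replaces labelled framework oxygen. Hydrophobicity does not prevent this, nor does an absence of detectable silanols. Bonds break and re-form without the pores filling, so crystallinity can survive while chabazite loses up to about half its label in a stirred week. That figure is approximate and inferred from uptake. To check, measure short-flip-angle intensity per milligram of dry powder against never-wetted stock. The ratio is the retained fraction, r, and recovering your signal-to-noise ratio takes 1/r² times the scans. Retuning cannot restore lost isotope, so keep the remaining stock dry.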